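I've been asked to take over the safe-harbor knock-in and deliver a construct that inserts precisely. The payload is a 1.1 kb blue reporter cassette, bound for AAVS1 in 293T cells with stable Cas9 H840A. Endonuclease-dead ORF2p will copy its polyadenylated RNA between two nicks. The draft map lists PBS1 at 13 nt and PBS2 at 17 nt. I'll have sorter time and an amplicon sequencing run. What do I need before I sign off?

Blue cells won't be enough. With these primer binding sites, I should expect indels in around half the reads at PBS1, the first-strand junction, even after sorting. PBS2 will look nearly clean and would falsely reassure me.

So I'll redraw both at 30 nt, which gives roughly four clean PBS1 reads in five at about the same insertion rate. Going to 50 nt would cost insertions. Extending only PBS1 is tempting, but it isn't established that this suffices.

I'll edit independent pools, sort them and sequence each junction separately, keeping gel slices and analysis windows wide. My score is indel-free reads over total reads at each end. I'll compare frequent bad alleles with the whole RNA, tallying insertions and deletions separately. I also need spanning long reads, since the ends can't vouch for the payload.

If errors stay too high, I'll try other guides, knowing that may not fix them. Any redesign or new locus gets both junctions checked again, because accuracy varies. I'll sign off on the 30 nt version once both ends and the yield are good enough.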